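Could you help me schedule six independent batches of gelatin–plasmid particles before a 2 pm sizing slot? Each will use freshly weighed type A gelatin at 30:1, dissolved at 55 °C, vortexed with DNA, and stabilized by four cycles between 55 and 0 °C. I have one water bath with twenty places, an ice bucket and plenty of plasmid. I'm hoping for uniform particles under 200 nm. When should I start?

You might expect bath space to be the limit, but twenty places let all six run together. The real constraint is that assembly sits between two hot steps, so the quickest timetable would keep everything hot throughout. Heat can act quite differently on separate chains and on a finished complex, since unfolding them beforehand may alter how they come together.

For you, that would mean adding DNA to 55 °C gelatin. At 100:1, this more than doubles particle size and spoils uniformity, possibly through loss of gelatin's helices, and I would suspect the same at 30:1. If the rack cools while you work along it, you could also mistake a temperature drift for batch variation.

Start at nine, and build in time for the gelatin to cool to 37 °C before mixing. Borrow a heating block, or tend a beaker of warm water, so that your bath can stay hot. Allow an hour for weighing and dissolving, then half an hour to equilibrate the 3 mg/mL gelatin and 100 µg/mL plasmid, checking a dummy tube with a thermometer. Combine equal volumes and vortex each for a minute. From eleven, return the assembled particles to the heat, which now stabilizes them: four rounds of 30 minutes hot and 5 minutes on ice finish at 1:20.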